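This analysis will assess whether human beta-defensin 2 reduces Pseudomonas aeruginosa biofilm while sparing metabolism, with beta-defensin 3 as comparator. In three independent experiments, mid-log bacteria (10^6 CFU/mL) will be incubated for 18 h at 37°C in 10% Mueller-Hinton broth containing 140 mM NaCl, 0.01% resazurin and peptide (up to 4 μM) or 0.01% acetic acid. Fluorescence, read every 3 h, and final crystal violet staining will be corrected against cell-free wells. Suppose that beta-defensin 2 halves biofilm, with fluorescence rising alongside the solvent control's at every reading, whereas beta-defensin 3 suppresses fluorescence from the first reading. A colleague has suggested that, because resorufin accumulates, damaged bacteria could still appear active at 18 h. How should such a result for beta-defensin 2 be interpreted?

The colleague's concern has a sound basis. Resorufin records past reduction, so bacteria that were active early and damaged later could leave a bright well at 18 h. A single endpoint reading would be vulnerable to this, particularly if the control had exhausted the dye and allowed a slower culture to catch up.

Here, however, fluorescence is read every 3 h, and each increment reflects net reduction during that interval. Damage sufficient to explain a halving of biofilm through loss of active cells should delay the curve or flatten it relative to the control. Instead, the two curves keep rising together, which old resorufin cannot explain and which also argues against a shared ceiling. Beta-defensin 3 shows that the assay registers peptide inhibition in this medium and at this salt concentration. Damage confined to the last part of the final interval could escape notice, but would be an unlikely cause of such a large difference in accumulated biomass.

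A second consideration is that resazurin reports on the whole well. If planktonic bacteria supply most of the signal, a change confined to attached cells could be small in the total. This limits conclusions about the physiology of the biofilm cells themselves, but it does not restore general killing or growth inhibition as an explanation, since either would affect the planktonic population too.

The result should therefore be read as beta-defensin 2 reducing crystal violet-stained biofilm by about half without detectably lowering overall metabolic activity, measured as resazurin reduction, under these conditions. Beta-defensin 3, in contrast, suppresses that activity from the outset. Presenting the full curves, with their 3 h increments, answers the colleague's objection. Whether beta-defensin 2 acts on attachment, matrix production or retention of cells remains a separate question.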